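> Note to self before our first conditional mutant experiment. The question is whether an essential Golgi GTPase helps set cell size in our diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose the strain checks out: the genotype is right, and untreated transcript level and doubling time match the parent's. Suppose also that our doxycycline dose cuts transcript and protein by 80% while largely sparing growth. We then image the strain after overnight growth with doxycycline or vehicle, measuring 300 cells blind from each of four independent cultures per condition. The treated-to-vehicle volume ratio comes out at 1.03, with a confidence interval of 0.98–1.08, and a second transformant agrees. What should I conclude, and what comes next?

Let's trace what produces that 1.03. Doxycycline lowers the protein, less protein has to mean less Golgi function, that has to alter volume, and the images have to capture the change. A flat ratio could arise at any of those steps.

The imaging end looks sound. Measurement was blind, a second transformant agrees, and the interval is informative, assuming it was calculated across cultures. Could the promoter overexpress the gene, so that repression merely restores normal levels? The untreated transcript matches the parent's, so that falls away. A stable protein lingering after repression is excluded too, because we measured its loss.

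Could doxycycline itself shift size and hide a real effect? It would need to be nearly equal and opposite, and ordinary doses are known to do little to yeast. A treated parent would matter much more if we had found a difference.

The untreated parent is another matter, because a ratio also depends on its denominator. Are our vehicle cells the normal size? We never measured that. They have lost one allele and the native control of the other. Matching average transcript doesn't show that the protein is made in the right amount at the right time, and cells can double at the same rate while differing greatly in volume. If the engineering has already disrupted size control, further depletion might add almost nothing, and we would get 1.03 from a gene that matters a great deal. The second transformant shares the design, so it would agree either way.

The remaining fifth of the protein might instead be sufficient, but these images can't separate the two explanations. I'd conclude only that doxycycline changes this strain's volume very little.

Next I'd integrate a copy of the gene with its own promoter and terminator into the conditional strain. Then I'd measure parent, conditional strain and add-back side by side, with and without doxycycline, using the same blind protocol. If the untreated mutant differs from the parent and the added copy restores its size, the gene helps set size despite our flat ratio. If all three match, the negative result stands for this degree of depletion.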